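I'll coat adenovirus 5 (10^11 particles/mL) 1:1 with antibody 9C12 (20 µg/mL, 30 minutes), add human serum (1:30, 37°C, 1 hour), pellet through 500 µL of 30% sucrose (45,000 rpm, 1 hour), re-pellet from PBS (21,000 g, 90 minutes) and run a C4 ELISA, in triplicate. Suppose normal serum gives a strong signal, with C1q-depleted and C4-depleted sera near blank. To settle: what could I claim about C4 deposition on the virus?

Let's imagine that we claimed deposition and were wrong. How else could C4 have reached the final pellet? Free C4 is abundant, so a little might sediment or cling to the tube. But it sediments at roughly 10 S, against several hundred for adenovirus, and we have both a cushion and a wash. More decisively, C1q-depleted serum still contains C4 and goes through the same steps. If carryover explained the strong signal, that sample would be strong too, and it is near blank.

To escape our controls, then, the error must itself depend on C1q. Antibody aggregates could activate complement and pellet without virus. They would have to be large and plentiful enough to rival virions densely covered in IgG, which are excellent platforms for C1. With a soluble monoclonal at 10 µg/mL after mixing, that is unlikely, and a virus-free tube would confirm it.

The remaining blind spot is what the C4 is attached to and what recruited it. Activated C4b reacts with nearby surfaces, so some may sit on the antibody as well as the capsid. Human serum also often contains its own anti-adenovirus antibodies. Both are quite plausible, but either way C4 has been deposited on the coated particle.

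We can therefore claim that C4 is deposited on antibody-coated adenovirus 5 in a C1q-dependent manner, consistent with classical pathway activation. Saying that 9C12 is required would take a no-9C12 comparison, and showing covalent attachment to a particular capsid protein would take something like a denaturing blot.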